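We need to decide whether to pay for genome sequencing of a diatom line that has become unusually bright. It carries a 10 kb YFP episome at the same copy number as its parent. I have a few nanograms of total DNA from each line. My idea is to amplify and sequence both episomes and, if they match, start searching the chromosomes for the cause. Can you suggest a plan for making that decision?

Excluding an episome mutation requires reading the primer sites too, and back-to-back outward primers would conceal those 50 or so bases. Use PrimeSTAR GXL with inward-facing primers spanning about 130 bp. Despite competition from the short amplicon, you should also obtain the whole circle plus that span, containing internal copies of both sites. Sequence the purified long band and call each site from reads passing its primer's 5′ end. Variant recovery there remains untested, so if the episomes match, confirm that stretch with flanking primers before paying for genomes.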